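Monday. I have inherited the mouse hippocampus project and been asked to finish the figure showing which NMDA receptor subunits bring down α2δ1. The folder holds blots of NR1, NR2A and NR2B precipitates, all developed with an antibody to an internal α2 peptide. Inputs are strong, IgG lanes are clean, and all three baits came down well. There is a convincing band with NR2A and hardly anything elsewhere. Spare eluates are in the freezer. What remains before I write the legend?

A band appears only when protein comes down and the antibody recognizes that particular form. α2δ1 is heavily glycosylated, and different subunits might hold different forms, so my empty lanes could contain plenty of it. The input is a mixture and cannot settle that. The NR1 lane bothers me too, since assembled NR2A receptors contain NR1.

Above all, I need other epitopes. I'll run the reduced eluates on replicate gradient gels with input and IgG, transfer to 0.2 µm PVDF, and probe separately for N-terminal α2, δ1 and the old internal site. My secondary must ignore light chain near δ1.

Wherever the first two beat IgG across independent pull-downs, I'll write "associated". I'll reserve "no detectable association" for lanes negative with all three. Then I'll compare unsaturated internal/N-terminal ratios and reload for equal N-terminal signal, in case the old antibody is merely weaker.

There is little evidence about the cause, so I won't suggest sugar masking unless PNGase F brings back the missing bands and a mock digest does not.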